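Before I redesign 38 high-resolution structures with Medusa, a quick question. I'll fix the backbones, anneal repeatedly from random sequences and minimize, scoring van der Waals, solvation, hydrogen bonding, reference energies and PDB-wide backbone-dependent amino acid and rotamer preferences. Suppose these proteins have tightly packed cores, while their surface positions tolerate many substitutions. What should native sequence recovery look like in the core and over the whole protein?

The backbone-dependent amino acid term catches my eye, because you're keeping native backbones, and their phi and psi angles already hint at the sequence. Could that alone account for the recovery? It will help with glycine at positive phi, and somewhat with proline and the beta-branched residues. But most positions sit in ordinary helix or strand regions that suit many amino acids, so I'd expect that term alone to recover roughly 15 to 20%, against about 5% by chance. It's also averaged over the PDB, so it knows nothing about your particular cavities. Choosing leucine over phenylalanine or alanine at a buried helical site comes mainly down to packing and solvation, and the preferences are too weak to change that picture.

So I'd expect roughly 50 to 60% native identity in the core, with many of the misses being conservative hydrophobic swaps. Tolerant surface positions will be nearer 20 to 25%, bringing the whole protein to roughly 30 to 40%. Go ahead, and expect the core to come out clearly higher.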